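Anyone who finds malaria cysts in a mosquito's gut may be tempted to record a future infectious insect. At high temperatures that is often wrong, since many established infections never reach the salivary glands, perhaps because the cysts are cleared or fail to burst.

Likewise, actin cones moving along a fruit fly's sperm bundles suggest that the sperm are being separated, although in mutants the cones can pass without enclosing each cell in membrane. Both observations show work under way and are mistaken for work completed.

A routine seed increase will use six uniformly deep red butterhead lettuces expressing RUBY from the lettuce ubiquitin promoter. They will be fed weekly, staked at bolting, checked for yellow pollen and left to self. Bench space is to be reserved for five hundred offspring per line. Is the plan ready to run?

The reservation depends on an intermediate stage, which cannot reveal losses that come after it. Pollen here is the cyst or the moving cone, and fertilisation is the unobserved finish, so the benches could stand nearly empty.

Such deep red plants yield roughly 0–50 selfed seeds even when vigorous, with male sterility the apparent cause. Amend the plan by raising at least twice the lines required and sowing wild type at intervals. Transfer its pollen to the red plants as soon as they flower, tag those heads and collect them about two weeks later. Expect tens of offspring per line, and reserve space only after counting filled seed.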